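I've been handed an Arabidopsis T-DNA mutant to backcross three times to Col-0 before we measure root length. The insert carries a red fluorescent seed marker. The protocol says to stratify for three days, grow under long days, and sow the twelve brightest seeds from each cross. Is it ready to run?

Brightness is my only evidence of genotype, and it says nothing certain about where an insert sits. When a line carries the same marker in two places, outcrossing can separate them, and the more conspicuous one wins the selection. My brightest seeds could therefore carry an unrelated T-DNA, and I'd credit their roots to a mutation I had thrown away.

For this plant that's only a suspicion. It does happen with mini-white in flies, where the intended jeb[k05644] insertion gives orange eyes and a second gives red. Both are homozygous lethal, so even the expected phenotype misleads.

I'll amend the protocol first. I'll sow every brightness class separately, including the faintest, and test each parent by PCR across the junction between T-DNA and gene, alongside internal T-DNA and genomic control reactions. I'll keep junction-positive families until they give one fluorescent class on backcrossing, then genotype again.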